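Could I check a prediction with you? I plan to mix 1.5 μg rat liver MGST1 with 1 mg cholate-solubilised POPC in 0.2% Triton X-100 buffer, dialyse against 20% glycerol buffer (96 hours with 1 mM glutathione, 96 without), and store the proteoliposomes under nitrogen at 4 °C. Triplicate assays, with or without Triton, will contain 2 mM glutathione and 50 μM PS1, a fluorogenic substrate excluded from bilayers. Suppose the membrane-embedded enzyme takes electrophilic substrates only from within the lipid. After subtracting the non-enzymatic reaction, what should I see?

Dialysis removes the cholate and, more slowly, the Triton, leaving MGST1 embedded in POPC bilayers. PS1 added to those vesicles stays in the water, so an enzyme that collects its electrophile from the lipid has nothing to work on. Adding Triton above its critical micelle concentration turns the vesicles into mixed micelles, which an amphipathic substrate can enter, bringing it within reach of the enzyme.

So you should see a corrected rate at or near zero without Triton, and a clear, initially linear rise in fluorescence with it. Subtract a separate blank for each condition, since micelles can alter both the spontaneous reaction and the product's brightness.

Eight days of dialysis, half without glutathione, does make me wonder whether a flat trace could just mean dead enzyme. But both assays draw on the same proteoliposomes, so any activity lost during preparation is lost from both, and Triton would hardly revive denatured protein. For inactivity to mimic your prediction, MGST1 would have to be switched off in the bilayer and switched back on by detergent. That is unlikely for an enzyme that normally works in a membrane rich in phosphatidylcholine, and the glycerol, cold and nitrogen all favour its survival. A dead preparation would give two flat traces, which you would easily recognise.

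I'd go ahead, expecting PS1 conversion to appear only once the detergent goes in.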